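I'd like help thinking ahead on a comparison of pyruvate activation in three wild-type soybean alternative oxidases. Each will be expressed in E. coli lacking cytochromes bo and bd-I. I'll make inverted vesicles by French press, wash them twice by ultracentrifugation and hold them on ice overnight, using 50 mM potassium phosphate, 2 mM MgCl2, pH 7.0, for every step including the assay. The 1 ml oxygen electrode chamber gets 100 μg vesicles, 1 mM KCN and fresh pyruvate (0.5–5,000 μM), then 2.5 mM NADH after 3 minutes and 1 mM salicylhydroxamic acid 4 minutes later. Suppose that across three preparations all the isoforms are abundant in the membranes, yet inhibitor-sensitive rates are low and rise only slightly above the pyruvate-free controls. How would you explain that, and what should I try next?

Your buffer contains no reductant or pyruvate through disruption, two washes and a night on ice. Pyruvate activates plant alternative oxidase through a regulatory cysteine that must be a free thiol. In air, that cysteine can form a disulfide across the dimer, leaving abundant protein with low activity and little pyruvate response. Your preparation allows ample time for this, and fresh pyruvate cannot reduce the bond. Oxidation is therefore the leading explanation, and these rates would not tell you how the isoforms intrinsically differ.

Incubate an aliquot with roughly 5–10 mM fresh DTT for 15–30 minutes, then repeat the titration beside untreated vesicles, including a blank for oxygen consumption by DTT. Block separate samples with N-ethylmaleimide and run a non-reducing western. A shift from roughly 70 to 35 kDa, together with restored activation, would confirm the explanation.

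For the real comparison, keep DTT present throughout preparation and assay the same day. If recovery is incomplete, also include pyruvate to stabilise the enzyme, washing it out just before titration.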